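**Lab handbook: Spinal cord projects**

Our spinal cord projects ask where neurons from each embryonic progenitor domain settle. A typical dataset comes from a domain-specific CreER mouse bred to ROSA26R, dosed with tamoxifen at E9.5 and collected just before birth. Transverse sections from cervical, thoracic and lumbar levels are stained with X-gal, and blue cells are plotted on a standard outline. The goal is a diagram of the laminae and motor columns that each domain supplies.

Shading the blue areas is reasonable, but calling the rest unsupplied goes beyond the data. Descendants stay invisible if recombination never happened or the reporter is not expressed in them.

1. **Establish that the driver works at the right time.** Verify Cre activity before the relevant neurons are generated, and excise any neomycin cassette, which can depress labeling. Compare doses a day apart, allowing roughly 12 to 48 hours for marking. This step takes priority because ROSA26R can perform very well, labeling most adult forebrain neurons when the driver is suitable.

2. **Set up two separate crosses whenever an empty area matters.** Use ROSA26R to see progenitors and their progeny, and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which does not show progenitors, to verify neurons. Findings on ROSA26R's completeness vary between laboratories. It apparently leaves some neurons unmarked in the Fgf8-CreER and Fgf17-CreER forebrain lineages, even before birth. This unexplained, qualitative observation may not extend to the cord, so test it here and never scale counts by it.

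3. **Compare like with like.** Collect both crosses at E18.5, using the same dosing and segmental levels. Neurons seen only in the Tau cross then suggest that ROSA26R missed them.

4. **Identify mature subtypes.** Co-stain Tau cords at about six weeks. Composition equals double-positive cells divided by reporter-positive cells. The labeled share of a subtype equals double-positive cells divided by marker-positive cells. Calculate both, since a few cells may represent most of a rare class. The highest shares give an approximate minimum for recombination efficiency.

5. **Verify unexpected staining.** Animals given no tamoxifen reveal leakiness, while in situ hybridization shows where Cre is transcribed.

6. **Qualify the diagram.** Mark empty areas "not detected," naming the driver, dose day and reporter. One reporter may be enough if it is already validated in those neurons at that age.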